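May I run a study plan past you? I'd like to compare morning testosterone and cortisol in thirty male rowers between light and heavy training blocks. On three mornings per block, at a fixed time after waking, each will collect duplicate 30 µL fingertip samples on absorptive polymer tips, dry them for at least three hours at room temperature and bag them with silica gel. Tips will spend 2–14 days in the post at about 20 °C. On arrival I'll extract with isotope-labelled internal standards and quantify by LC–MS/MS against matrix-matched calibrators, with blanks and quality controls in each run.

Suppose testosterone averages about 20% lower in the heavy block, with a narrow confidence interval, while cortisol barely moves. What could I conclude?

I'll follow the testosterone from the finger onwards. It travels mostly in plasma, bound to SHBG and albumin, and the tip collects a fixed volume of whole blood, so a change in haematocrit could shift the reading. But a 20% fall would need haematocrit to rise from about 45% to 56%. Training usually moves it by only a few points, and often downwards as plasma expands, which would slightly mask a fall.

Next the blood dries and goes in the post. Could the hormone turn into something else before the internal standard arrives? Blood enzymes can interconvert some steroids while the sample is wet, but that contribution is small against male testosterone levels, and drying largely stops it. Both hormones are fairly robust when desiccated at 20 °C for two weeks. To create this result, heavy-block samples would have to lose a fifth more testosterone than light-block samples despite the same handling. I'd expect losses of a few percent at most, shared between blocks. Steady cortisol is mildly reassuring, though it doesn't prove that testosterone is stable.

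At extraction, some hormone may stay in the tip, and the labelled standard won't fully track that. Recovery can decline as samples age, but transit times should be similar in both blocks, and extraction on arrival avoids one set waiting much longer. From there, the internal standards cover transfer losses and ion suppression, while the quality controls would reveal drift between runs.

I would conclude that morning total testosterone really was about 20% lower during the heavy block, with little change in morning cortisol at that sampling time. That fits a response to heavy training, including any accompanying energy deficit or lost sleep. It doesn't by itself establish overtraining, an equal fall in free testosterone, or unchanged cortisol across the rest of the day.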